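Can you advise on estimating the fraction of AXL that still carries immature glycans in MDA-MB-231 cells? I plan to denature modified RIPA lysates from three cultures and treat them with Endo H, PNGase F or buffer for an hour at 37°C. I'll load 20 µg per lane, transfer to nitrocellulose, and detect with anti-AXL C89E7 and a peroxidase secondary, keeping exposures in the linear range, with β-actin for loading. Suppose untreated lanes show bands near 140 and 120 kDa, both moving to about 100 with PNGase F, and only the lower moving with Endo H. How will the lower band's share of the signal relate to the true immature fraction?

The telling detail is that both bands collapse to about 100 kDa with PNGase F, close to the mass of the AXL polypeptide. Bands at 120 and 140 kDa could otherwise raise a question of antibody cross-reaction. However, an unrelated protein would have to bind this monoclonal antibody, carry N-glycans and also have a core of nearly the same size as AXL. That is unlikely, and two AXL glycoforms explain the whole pattern.

Endo H then distinguishes them. The sensitive 120 kDa form carries high-mannose or hybrid glycans, as expected before Golgi processing is complete, while the resistant 140 kDa form carries mature complex glycans.

The lower band's share should therefore be a good estimate of the immature fraction of full-length AXL in your lysates. The two forms share a polypeptide and are close enough in size to transfer similarly. In each buffer-only lane, divide the background-subtracted 120 kDa signal by the sum of the 120 and 140 kDa signals, then report the mean and spread across your three cultures. Actin normalisation cancels out of this within-lane ratio.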